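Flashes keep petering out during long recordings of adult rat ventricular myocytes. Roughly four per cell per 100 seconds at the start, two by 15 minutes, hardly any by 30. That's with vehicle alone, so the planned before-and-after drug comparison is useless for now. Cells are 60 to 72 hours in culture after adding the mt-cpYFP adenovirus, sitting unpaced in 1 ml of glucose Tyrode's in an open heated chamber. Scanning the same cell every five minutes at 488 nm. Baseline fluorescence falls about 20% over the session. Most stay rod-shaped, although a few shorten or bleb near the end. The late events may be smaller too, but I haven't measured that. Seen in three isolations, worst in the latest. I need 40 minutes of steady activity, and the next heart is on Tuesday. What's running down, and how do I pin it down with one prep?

My best bet is cumulative light damage, with evaporation from the heated bath a close second. Fading fluorescence fits bleaching, although cpYFP also dims with acidification. Third comes metabolic rundown in unpaced, long-cultured cells given only glucose.

On Tuesday's prep, compare your static bath with perfusion at 1 to 2 ml/min, using three dishes each in alternating order. In every dish, scan two cells on your usual schedule, and image separate groups of five distant cells just once, at 0 or 40 minutes. Measure bath osmolality, pH and temperature before and after.

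If only repeatedly scanned cells decline, halve the laser power, open the pinhole and record just one 100-second movie before and after treatment. If fresh cells decline only in static dishes, keep perfusing or cover the chamber. If they decline in both, try spare dishes with 1 to 2 mM pyruvate, then 1 Hz pacing between recordings. Image at 36 to 48 hours if expression allows, since the cells should be healthier.

Before Tuesday, measure amplitudes relative to local baseline in your existing movies, because shrinking events may be slipping below threshold. If rundown persists, compare drug and vehicle in separate dishes at matched times, imaging each cell once.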